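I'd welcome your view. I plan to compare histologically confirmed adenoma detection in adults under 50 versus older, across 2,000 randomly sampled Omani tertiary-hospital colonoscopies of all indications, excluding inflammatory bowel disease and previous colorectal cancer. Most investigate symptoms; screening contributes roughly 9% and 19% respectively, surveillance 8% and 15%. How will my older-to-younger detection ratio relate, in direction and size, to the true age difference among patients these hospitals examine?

The indication mix stands out first: screening and surveillance make up 34% of older patients' procedures and 17% of younger patients'. Surveillance in particular tends to yield more adenomas, so could that inflate your ratio? Suppose, for illustration, that screening yields 1.5 times as much as symptomatic examination and surveillance twice as much. The mix would raise the older rate by about 25% and the younger by about 13%, lifting the ratio by only roughly a tenth.

And even that would be a bias only if you wanted the effect of age at a fixed indication. You're asking about the patients these hospitals examine, whose indications really do differ by age, and random sampling reproduces that mix. Colonoscopy misses some adenomas in both groups, but similar proportional losses largely cancel in a ratio.

So I'd expect your ratio to have the right direction, almost certainly higher in older patients, and about the right size, within sampling error. Report the crude ratio with its confidence interval as your estimate for these hospitals' eligible patients.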